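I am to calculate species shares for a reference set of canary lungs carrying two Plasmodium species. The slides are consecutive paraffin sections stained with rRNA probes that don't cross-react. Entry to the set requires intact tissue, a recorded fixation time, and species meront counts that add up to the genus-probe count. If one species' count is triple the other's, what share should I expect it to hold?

I would be treating two separately detected groups as the entire population. That goes wrong when some members escape detection, because they leave the denominator and enlarge the other group's portion. Species probes can do this in co-infected tissue despite good controls, making a parasite look more dominant than it is.

But that requires a pool of meronts claimed by neither species probe, which would appear as an excess in the genus count. Every lung in this set has to show agreement, and I'm using those very slides. I therefore expect about 75%, subject to ordinary counting error. I'll divide each species' count by the sum, with no further staining.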